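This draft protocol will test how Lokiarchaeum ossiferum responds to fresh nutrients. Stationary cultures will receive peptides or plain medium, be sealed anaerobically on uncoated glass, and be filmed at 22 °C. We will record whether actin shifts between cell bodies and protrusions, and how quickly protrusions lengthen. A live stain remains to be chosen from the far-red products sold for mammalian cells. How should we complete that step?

Every candidate on your list was optimised for a distant cousin of the protein you want to see. Molecular recognition can fail over small local differences, and the failure looks like missing material. Veterinary microbiologists meet this when primers matching a reference strain skip a divergent copy of a drug-target gene, so that a mutant isolate reads as normal.

Your overlooked copy would be Asgard actin. A poorly binding stain could leave protrusions dark in both treatments, hiding any redistribution. Catalogue rankings won't identify such stains: FastAct_X and SiR-actin barely label this species, probably because of affinity differences, yet the closely related original FastAct labels bodies and moving protrusions. It also slows their growth, by about half on sparse evidence, which could distort your nutrient response. Please add these steps.

1. Specify SPY650-FastAct, without the X suffix.
2. Split each treatment into stained and unstained aliquots.
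3. Stain at 1:1,000 for at least three hours, holding the unstained aliquots equally long.
4. Locate actin with 640 nm excitation every 10–30 seconds.
5. Film the unstained aliquots by phase contrast, and calculate native growth rates from their kymographs.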